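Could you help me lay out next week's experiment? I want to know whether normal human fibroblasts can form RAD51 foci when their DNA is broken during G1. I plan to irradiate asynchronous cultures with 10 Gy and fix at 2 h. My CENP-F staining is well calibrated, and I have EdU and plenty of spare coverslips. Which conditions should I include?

Set up four conditions: irradiated and sham, each with vehicle or 50 ng/mL nocodazole. Start treatment an hour before exposure and continue until fixation. This matters because fibroblasts irradiated before dividing can arrive in G1 with RAD51 foci. CENP-F shows only where they end up, and a short EdU label misses parents already beyond S phase.

Trust the block once anaphases and telophases are gone and S/G2 foci remain intact. Matching G1 signals with and without it mean negligible inheritance, while complete loss means carry-over. Claim as a G1 response only, at most, what survives the block.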